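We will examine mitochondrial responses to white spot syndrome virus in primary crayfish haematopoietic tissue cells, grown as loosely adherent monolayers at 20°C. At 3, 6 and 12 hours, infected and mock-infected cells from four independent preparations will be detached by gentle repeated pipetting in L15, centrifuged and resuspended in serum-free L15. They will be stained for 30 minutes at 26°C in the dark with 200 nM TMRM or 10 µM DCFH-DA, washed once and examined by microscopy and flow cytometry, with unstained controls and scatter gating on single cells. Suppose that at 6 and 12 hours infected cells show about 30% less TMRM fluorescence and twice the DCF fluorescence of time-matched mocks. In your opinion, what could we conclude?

A cell in this experiment spends hours infected at 20°C, is pipetted loose and pelleted, and then sits for half an hour in serum-free medium at 26°C. Infected cells might tolerate this less well, making handling part of the difference. However, loosely adherent cells need little force to detach, L15 supplies nutrients, and brief warming to 26°C is mild for crayfish. The infection persists throughout, and mocks receive the same treatment. Substantial selective damage is therefore unlikely, and should show as altered scatter or morphology.

During staining, TMRM accumulates according to membrane potential, and after washing it gradually leaks out. A 30% artefact would require consistently longer waits for infected samples, which prompt, interleaved acquisition avoids. At 200 nM some self-quenching is possible, but this would tend to understate depolarisation. Meanwhile, DCF records oxidation accumulated during loading and the subsequent wait.

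The reasonable conclusion is that infection lowers mitochondrial membrane potential and increases cellular oxidant activity by 6 hours, with both persisting at 12 hours. An uncoupler control and a mitochondrial mass measurement would strengthen the TMRM interpretation. The fluorescence changes are not proportional measures of voltage or any particular oxidant, and do not establish that mitochondria produce the oxidants or which change causes the other.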